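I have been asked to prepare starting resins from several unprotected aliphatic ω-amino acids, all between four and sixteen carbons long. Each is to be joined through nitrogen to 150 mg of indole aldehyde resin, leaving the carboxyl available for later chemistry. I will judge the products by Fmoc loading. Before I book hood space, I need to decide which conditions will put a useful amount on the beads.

My habit would be THF or dichloromethane with trimethyl orthoformate. These compounds dissolve poorly in either solvent, so I need 3:2 acetic acid/methanol. The reaction works in that mixture even though the acid protonates amines.

The choice I could most easily get wrong is the drying agent. Acid can attack molecular sieves, which tempts me to keep the orthoformate, but that would leave me with about a third of the loading that sieves give. Nobody knows why. The advantage is established for my resin, scale and chain lengths, though its size may vary along the series, so I can skip a preliminary comparison.

For each amino acid, I will do the following.

1. I will suspend 150 mg of resin (0.122 mmol) with 5 g of 3 Å sieves in 5 mL of anhydrous methanol.
2. I will dissolve 2.43 mmol of amino acid completely in 7.5 mL of glacial acetic acid and add it.
3. I will shake the tube horizontally for 18 hours at 37 °C to form the imine.
4. I will decant the resin suspension, then rinse the sieves with that same supernatant to retrieve trapped beads.
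5. In the fume hood, I will add 229 mg of NaBH3CN in 2.5 mL of anhydrous methanol and stir for 18 hours at room temperature. The tube must be vented, since hydrogen comes off and HCN can form. The liquids go into cyanide waste.
6. I will wash with methanol until all sieve dust is gone. Then I will Fmoc-protect a sample, wash and dry it, and measure release per gram against unloaded resin.

This costs twenty equivalents of amino acid and a fiddly transfer. The proportions and the early removal of the sieves have not been shown to be the best possible, but they work. I will book two overnight slots and set aside 5 g of sieves per tube.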